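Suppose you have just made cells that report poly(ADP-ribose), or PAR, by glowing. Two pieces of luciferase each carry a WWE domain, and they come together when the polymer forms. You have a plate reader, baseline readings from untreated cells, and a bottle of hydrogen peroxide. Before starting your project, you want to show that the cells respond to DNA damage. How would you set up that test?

Most of you would borrow several hundred micromolar from an immunoblot protocol, and you might then throw away perfectly good cells. That is about ten times too much. With a half-hour exposure, expect the glow to grow between roughly 12.5 and 50 micromolar and to fade at higher doses. The PAR can still be there. We suspect oxidation disturbs the light reaction, but that has not been established.

So choose the dose to suit your reporter. If you get one shot, take 50 micromolar, or 25 for extra margin. Better still, since those numbers come from a single cell line, try doublings from about 3 to 200. Treat for thirty minutes, swap in medium with 150 micrograms per milliliter D-luciferin, and read four minutes later. Divide the treated mean by the vehicle mean, and work on the upward slope.

Do the same with matched cells carrying the WWE mutation R163A, which prevents binding. If only the sensor brightens, you are seeing PAR. If both darken, something is interfering with your readout, and your first move is to use less peroxide.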